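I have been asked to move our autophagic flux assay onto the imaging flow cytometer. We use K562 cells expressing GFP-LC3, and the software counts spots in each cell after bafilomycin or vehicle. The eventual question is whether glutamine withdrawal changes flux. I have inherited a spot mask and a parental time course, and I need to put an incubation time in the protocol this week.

I should choose the time with a matched FIP200 knockout carrying our reporter in the pilot. The cytometer will count nonautophagic spots too, and collecting more cells cannot remove that bias. In both media, I will follow mean spots with drug minus vehicle. A reproducible parental increase, with lysosomes impaired, gives my minimum. The first departure from zero in the knockout gives my maximum, even if the block is still partial. I will verify one time between them for both media, or change the dose or drug if none exists.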